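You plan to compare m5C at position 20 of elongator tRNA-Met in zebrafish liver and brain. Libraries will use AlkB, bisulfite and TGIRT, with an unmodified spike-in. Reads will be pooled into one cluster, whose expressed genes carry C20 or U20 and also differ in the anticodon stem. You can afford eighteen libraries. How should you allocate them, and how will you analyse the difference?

Model answer. The proposed measurement sums over molecules that have different bases at the scored position. In any such pool, members that lack the target can be treated as blanks only if they are never mistaken for it. If they are misread systematically, replication just makes the wrong value more precise.

Here the supposed blanks are U20 transcripts. Their uridine probably carries acp3U, which survives AlkB and is often read as C after TGIRT. Retention will be too high, and a tissue that merely expresses more U20 tRNA could appear more methylated. The spike-in lacks the modification and will give no warning.

The libraries must therefore measure false C from the U20 members as well as retention. Use three biological replicates per tissue, splitting each into untreated, AlkB-only and AlkB-plus-bisulfite libraries. Assign reads by their anticodon-stem differences, never by position 20. From the AlkB-only libraries, estimate the C20 share, f, and the rate, e, at which U20 transcripts read as C.

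Without any methylation, expect pooled retention of about (1−f)e. Do not simply divide retention by f, which would enlarge this contribution. Compare tissues using bisulfite reads independently assigned to C20 genes. If those show no retention above conversion background, exclude the site and attribute the pooled signal to probable misincorporation at a modified uridine.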